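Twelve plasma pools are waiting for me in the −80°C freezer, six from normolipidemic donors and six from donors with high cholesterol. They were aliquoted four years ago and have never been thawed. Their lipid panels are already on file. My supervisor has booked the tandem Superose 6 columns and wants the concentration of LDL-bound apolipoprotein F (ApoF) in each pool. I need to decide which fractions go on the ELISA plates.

Plating just the LDL fractions would save wells and miss most of the answer. Even without thawing, ApoF comes off LDL over months at −80°C, and the released protein runs at roughly 96 kDa. My plates must therefore cover every fraction from before LDL until after albumin.

I'll filter each pool at 0.45 µm, inject 500 µL and collect 1 mL fractions. With cholesterol and size standards as landmarks, I'll divide the ApoF profile at its low points into LDL, 470 kDa and 96 kDa peaks. Each peak's amount is concentration times volume, summed over its fractions.

Then I'll **add the LDL and 96 kDa amounts and divide by 0.5 mL**. The 470 kDa material belongs with HDL and seems unaffected by storage, so it is excluded.

Normolipidemic pools should land somewhere around 1 µg/mL, and the three peaks together should come within about 10% of whole-plasma ApoF. I'll report these as reconstructed values. Validation is thin, so I'll include fresh plasma, where the 96 kDa peak should be absent.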